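Dear student,

Researchers compare spinal fluid proteins with brain scans to link failing synapses to damaged white matter. But large fluid cavities possibly dilute the proteins and distort the scans at once, so the analysis should be repeated allowing for cavity size. A background trait that moves your measurements can pass for the process you wanted.

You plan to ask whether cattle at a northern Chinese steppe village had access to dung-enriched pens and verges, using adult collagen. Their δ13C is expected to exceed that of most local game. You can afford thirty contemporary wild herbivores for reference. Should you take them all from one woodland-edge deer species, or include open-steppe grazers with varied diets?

Take the varied set. C4 intake is your cavity size: it may raise carbon and nitrogen values together, so against C3-feeding deer, ordinary cattle could look dung-fed.

Wild C4 herbs there can be about 2.3‰ higher in δ15N than C3 neighbours, roughly 1–5‰ by species. Others report mixed results, so use your wild animals to check. Estimate their C4 fractions from δ13C and regress δ15N on them, watching for habitat and species differences. The slope estimates the offset. Multiply it by the cattle's extra C4 fraction, and subtract that from their nitrogen excess before invoking dung or manured fodder.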